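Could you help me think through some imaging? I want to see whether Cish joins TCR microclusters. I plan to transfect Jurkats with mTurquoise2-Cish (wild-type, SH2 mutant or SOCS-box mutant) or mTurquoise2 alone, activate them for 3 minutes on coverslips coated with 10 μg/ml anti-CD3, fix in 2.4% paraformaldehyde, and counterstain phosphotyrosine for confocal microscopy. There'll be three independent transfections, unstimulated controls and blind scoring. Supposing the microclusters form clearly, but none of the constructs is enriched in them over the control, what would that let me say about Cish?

You could say that tagged Cish is not detectably enriched in TCR microclusters in Jurkat cells after 3 minutes of anti-CD3 stimulation. That would be a reasonable negative result, arguing against Cish being a concentrated component of these early signalling assemblies.

The clear phosphotyrosine clusters show that the cells were activated and that you could resolve the structures of interest. Free mTurquoise2 shows how a soluble protein appears at the contact surface, which is the right baseline for enrichment. Three transfections and blind scoring make it unlikely that you overlooked substantial, consistent recruitment.

With a negative result, it is natural to wonder whether the fluorescent protein has disabled Cish. To hide recruitment, it would have to disrupt folding or cover the relevant binding surface. Your construct places it at the N terminus, where a largely flexible region separates it from the central SH2 domain that binds phosphotyrosine, and it leaves the C-terminal SOCS box free. mTurquoise2 is also monomeric and folds independently. Interference is possible with any fusion, but this arrangement gives little reason to expect it, and I would not discount the result on that basis.

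The mutants add a little. If Cish were recruited but quickly removed along with targets it marked for degradation, the SOCS-box mutant might accumulate in the clusters, so its lack of enrichment weighs against that explanation. The SH2 mutant cannot tell you whether recruitment needs that domain, because there is no wild-type recruitment for it to lose.

The finding concerns location at this time point, and it remains compatible with Cish regulating TCR signalling through brief contacts or elsewhere in the cell. I would write, "Neither wild-type nor mutant mTurquoise2-Cish was enriched in phosphotyrosine-positive microclusters relative to mTurquoise2 alone at 3 minutes."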